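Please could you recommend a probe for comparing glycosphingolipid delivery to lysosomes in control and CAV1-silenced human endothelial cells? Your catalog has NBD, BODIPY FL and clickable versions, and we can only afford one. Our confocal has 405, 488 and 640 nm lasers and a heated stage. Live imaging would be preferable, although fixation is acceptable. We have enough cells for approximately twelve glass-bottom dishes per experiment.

I'd buy the BODIPY FL version, choosing C5-lactosylceramide (LacCer) if you have a choice of lipid. It suits your 488 nm laser, works live and is widely used in trafficking studies. NBD bleaches faster and is dimmer. Clickable lipids can mimic native ones more closely, but detection usually requires fixation, so they're better when metabolism is the main question.

Here is how I'd start:

1. Use six dishes each for control and CAV1 siRNA, comprising one without lipid for background, one for a short pulse, and two each for three-hour and overnight loading. Fibroblasts lacking caveolae can handle a pulse normally yet accumulate glycosphingolipid in lysosomes after hours of excess, so make loading your main comparison and the pulse a control that should match. This may not hold in silenced endothelial cells, so check in the first run and vary dose and time separately if nothing differs.

2. Image about 72 hours after transfection at matched confluence, and confirm knockdown by blot from a parallel well.

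3. Complex the probe with equimolar defatted BSA. For the pulse, bind 2 to 5 µM for 30 minutes in the cold, wash and chase for 15 minutes at 37 °C. For loading, leave 5 µM on at 37 °C in low-serum medium with growth supplements, reducing the dose if cells look stressed, then wash and chase without probe for one hour.

4. Add 50 nM LysoTracker Deep Red for the last 30 minutes at 37 °C (or the whole pulse chase) and use the 640 nm laser. Preloaded Alexa Fluor 647 dextran is a good alternative that doesn't depend on lysosomal pH.

5. Remove surface lipid with several cold washes in 5% defatted BSA, then image promptly in HEPES-buffered medium, staggering the dishes. Avoid detergent and methanol, which extract the probe.

6. Measure the fraction of cellular BODIPY signal inside lysosomes, plus total signal, in 30 to 50 cells per dish over at least three independent experiments.

Scan sequentially, because concentrated BODIPY also emits red and can contaminate other channels. To make your one vial last, store single-use aliquots dark at −20 °C and label only the glass well, which takes about 200 µL.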